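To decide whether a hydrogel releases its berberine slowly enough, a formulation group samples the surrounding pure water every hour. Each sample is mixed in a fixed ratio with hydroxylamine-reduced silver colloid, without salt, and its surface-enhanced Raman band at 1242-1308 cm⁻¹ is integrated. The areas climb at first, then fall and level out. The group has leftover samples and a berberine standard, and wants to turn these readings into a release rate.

Band area depends on the aggregates, and berberine controls their formation. Signal consequently goes from undetectable at 0.1 µM final concentration to a peak near 1 µM, then falls severalfold by 10-100 µM. Continued release can therefore lower the reading, and one area can mean two concentrations.

Locate the approximate peak with standards, guided by the strongest extinction near 700 nm. Monolayer estimates and visible clumping cannot place it. Remeasure each sample serially diluted, at equal mixture age. A rise on dilution indicates excess. Dilute onto the calibration's rising side, multiply back, and only then fit the release rate.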